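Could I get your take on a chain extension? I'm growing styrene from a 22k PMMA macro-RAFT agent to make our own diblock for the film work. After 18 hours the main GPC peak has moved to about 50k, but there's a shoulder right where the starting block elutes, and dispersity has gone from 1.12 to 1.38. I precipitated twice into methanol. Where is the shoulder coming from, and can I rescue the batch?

The shoulder is most likely PMMA that lost or never had its RAFT end group. Methanol precipitates both polymers, so it won't remove it. Check by GPC with UV detection: a shoulder visible by refractive index but nearly absent at 260 and 310 nm indicates dead PMMA. Absorbance at 310 nm suggests live chains that reinitiated slowly.

The batch is probably rescuable. Stir 100 mg of fine powder in 10 mL of acetonitrile or acetic acid for a few hours, centrifuge and repeat. Check both fractions by GPC before scaling up, since diblock can escape as micelles, and remeasure composition by NMR. Failing that, fractionate from THF with methanol.

Next time, stop the PMMA at 50 to 60% conversion, with about ten RAFT agents per initiator.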